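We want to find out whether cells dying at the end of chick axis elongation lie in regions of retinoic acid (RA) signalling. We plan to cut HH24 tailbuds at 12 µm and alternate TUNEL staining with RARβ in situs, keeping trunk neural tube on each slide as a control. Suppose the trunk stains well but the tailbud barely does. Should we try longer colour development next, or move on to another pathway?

You would be judging a whole pathway by one of its consequences. For a target gene to stain, the signal must arrive and the cell must also be equipped to transcribe that particular gene. Cells that meet only the first condition look inactive.

Plant virologists meet this when they detect infection through the small RNAs that a plant cuts from a virus. Pools of mostly infected plants can read negative, possibly because that defence is running weakly.

Your added condition is RARβ transcription, and the HH24 tailbud meets it poorly despite active signalling. Moving on could mean discarding a real overlap between RA and cell death, while longer development would leave you relying on the same poor reporter.

Try Crabp2 next, because it does reveal activity there. Its response elements are DR1/DR2, whereas RARβ uses DR5, which may explain the difference. Trunk staining shows only that a probe works, so validate the new one in the tailbud. Culture matched HH19-22 explants for 24 hours with vehicle or 5 µM RAR and RXR antagonists, and develop the stains together. Expect Crabp2 to fall in roughly three quarters of treated specimens. Once you have seen that dependence, align Crabp2 sections with your TUNEL series.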